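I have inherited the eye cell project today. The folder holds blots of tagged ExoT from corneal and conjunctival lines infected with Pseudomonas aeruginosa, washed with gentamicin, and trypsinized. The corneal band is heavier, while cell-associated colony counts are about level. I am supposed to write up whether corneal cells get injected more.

I need to know where those bacteria were. Level counts could hide severalfold differences in uptake, and ExoT from internalized bacteria survives trypsin too. On matched slides, I will stain outside bacteria, fix and permeabilize, then stain all bacteria in another color. Those with only that color are inside. I will count each group per cell and compare the between-line ratios with my band ratio. If ExoT tracks the inside count, I can claim only more cell-associated effector alongside more internalization. Similar or negligible uptake would leave injection plausible.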